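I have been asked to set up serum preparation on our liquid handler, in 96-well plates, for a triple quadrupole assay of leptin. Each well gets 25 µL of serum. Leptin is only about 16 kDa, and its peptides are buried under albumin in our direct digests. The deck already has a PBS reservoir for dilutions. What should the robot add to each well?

Acetonitrile can precipitate the albumin, but I need a reservoir of pure water. PBS would make small proteins drop out at lower solvent percentages, so leptin could land in the pellet too. Each well gets 25 µL of water, then 75 µL of acetonitrile, giving 60%. Stopping at 50% leaves more albumin, and I will skip urea because the solvent already partly unfolds proteins. After sonicating and spinning, I keep the supernatant. Evidence for the salt effect is only qualitative, so I will first blot supernatants and pellets for leptin across 45–70%.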